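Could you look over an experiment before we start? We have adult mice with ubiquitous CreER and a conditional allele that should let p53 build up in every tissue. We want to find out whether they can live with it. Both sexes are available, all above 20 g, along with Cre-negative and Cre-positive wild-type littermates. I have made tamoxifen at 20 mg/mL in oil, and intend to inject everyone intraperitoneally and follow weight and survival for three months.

The change I would make first is to inject subcutaneously. In an animal primed for a p53 response, intraperitoneal tamoxifen in oil can cause enough intestinal injury to make a survivable allele appear lethal. Neither of your control groups would warn you, since only mutants have both the sensitivity and the exposure.

Once your protocol covers the route, give 3 mg on day 1, followed by 2 mg on days 2, 3 and 4. Dividing by your stock concentration gives 150 µL for the first injection and 100 µL for the others. Use a fresh spot on the back each time and watch for escaping oil.

Begin with a handful of mutants and Cre-positive wild types, because this advice rests on small numbers with E3-dead MDM2 alone. Weigh them daily and sample tissues 5 and 10 days after starting. If your allele behaves similarly, gut and spleen p21 will climb around day 5 and fall by day 10 despite persistently high p53. Liver and pancreas react later. Include plasma lipase, ALT and AST, as steady weight can hide lasting pancreatic or passing liver damage.

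Next, prove that the survivors were induced, using allele-specific PCR, p53 accumulation and preferably a Cre reporter. If you have conditional Mdm2 deletion mice, they make a good positive control, losing weight by about day 4 even with subcutaneous dosing.

Should your mutants fall ill around induction, compare the two routes at equal dose and recombination before concluding that the allele is lethal. Illness confined to the intraperitoneal group implicates the procedure.

For the main cohort, keep both sexes and add a margin for losses. Males given tamoxifen may develop hernias near day 60 whatever their genotype, so tally those separately. Finally, measure recombination at three months, in case unswitched cells have replaced the mutant ones.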